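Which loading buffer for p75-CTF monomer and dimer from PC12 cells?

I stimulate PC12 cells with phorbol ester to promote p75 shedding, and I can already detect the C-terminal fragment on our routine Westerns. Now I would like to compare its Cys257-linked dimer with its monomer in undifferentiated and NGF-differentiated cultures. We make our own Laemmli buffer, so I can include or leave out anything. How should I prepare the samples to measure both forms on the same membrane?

The usual choice for a disulfide-linked dimer is to leave out all reductant, but with p75-CTF that can produce a dense smear and hardly any monomer. The missing protein is probably held in large aggregates, and the dimer-to-monomer ratio may come out too high by an amount you cannot know.

Make your buffer with β-mercaptoethanol at 1% final, roughly 140 mM, instead of the customary 5%. That is enough to clean up the lane while the dimer, linked within its transmembrane segment, survives. Matching the molarity with DTT is unsafe, because 20 mM DTT can already reduce purified dimers.

Start by harvesting into cold lysis buffer with protease inhibitors and 10 mM iodoacetamide. Alkylation restricts disulfide formation in the tube, but it does not replace the low dose of reductant.

Next, run portions of a single lysate at 0%, 1% and 5%, skipping lanes so that reductant cannot diffuse into neighboring samples. Blot for the intracellular domain. The monomer should lie near 25–30 kDa and the dimer near 50 kDa. If 1% removes the dimer, back off, and if it leaves a smear, nudge it up. Confirm that the upper band collapses when fully reduced and is absent when C257A is expressed in cells lacking endogenous p75.

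Then process both culture types with the same buffer, heating and time before loading. Unequal handling gives unequal reduction.

Endogenous fragment may be scarce. A 16-hour treatment with 10 µM compound E inhibits γ-secretase and supplies a dimer-rich positive control, though it perturbs the cells. Noncovalent oligomers would need cross-linking, such as BS3 on intact cells.

Finally, report the percentage you used and compare ratios only between matched preparations. The aggregation explanation is unproven and 1% is one lab's working value, so do not skip the test gel.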